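A brain imager might assume that data are clean if connectivity between regions is unrelated to average head motion. But that average, calculated after corrupted frames are deleted, omits the worst movements, and connectivity may still depend on how many frames went. Inspecting survivors cannot establish what a cleanup cost.

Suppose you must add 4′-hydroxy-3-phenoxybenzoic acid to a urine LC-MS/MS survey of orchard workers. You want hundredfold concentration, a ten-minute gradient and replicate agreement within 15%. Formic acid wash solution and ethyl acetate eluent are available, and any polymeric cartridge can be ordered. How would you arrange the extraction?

This plan also judges a selective step by what remains, and a consistent loss can pass unnoticed. The correspondence is one of logic only.

| Imaging | Extraction |
|---|---|
| Retained frames | Eluate |
| Deleted frames | Waste and spent sorbent |
| Reassuring average | Agreeing replicates |
| Proportion retained | Recovery |

Replicates could therefore agree while all understating exposure. With these solvents, Oasis HLB loses about nine-tenths of this phenolic acid despite recovering most compounds. Bond Elut Plexa recovers it fully, though polar neutrals can favour HLB.

Start with Plexa, but compare both for every analyte. Using pooled urine, run blanks, three pre-extraction spikes and three post-extraction spikes per sorbent. Select by the pre/post area ratio, then set spike levels allowing for both recovery and signal suppression.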